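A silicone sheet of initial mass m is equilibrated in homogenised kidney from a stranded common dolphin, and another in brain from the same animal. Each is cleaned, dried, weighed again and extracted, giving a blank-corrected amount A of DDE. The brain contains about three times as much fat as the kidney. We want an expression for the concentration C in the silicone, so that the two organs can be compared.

The usual estimate, A/m, wrongly credits the polymer with DDE held in absorbed lipid. A sheet with fractional weight gain f contains lipid of mass fm at concentration KC, where K is the lipid/silicone partition coefficient (roughly 23 if unknown). Hence A = mC + fmKC, giving

C = A/[m(1 + Kf)].

Measure f for each sheet, because organs can differ twofold or more regardless of fat content. Brain tends to give half the gain of leaner kidney, shifting their ratio by about 7%. Evidence for that size is thin, so weigh replicates.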